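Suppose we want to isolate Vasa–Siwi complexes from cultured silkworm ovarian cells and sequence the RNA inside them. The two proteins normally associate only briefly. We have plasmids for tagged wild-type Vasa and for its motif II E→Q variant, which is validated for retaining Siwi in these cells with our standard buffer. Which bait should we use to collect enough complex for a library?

Yield equals bait captured, times the fraction initially carrying partner, times the fraction of those complexes surviving the washes. A mutation therefore helps, at equal bait, only if it raises the product of those fractions.

Clamping RNA does not ensure that. DDX43's E→Q mutant clamps RNA with ATP, yet recovers less Ago3 than wild type without added ATP. The risk thus arises when a trap is borrowed for an untested pair.

Here, Siwi retention is already validated in the same cells and buffer. Use Vasa E→Q under the standard conditions, alongside a tag-only control.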